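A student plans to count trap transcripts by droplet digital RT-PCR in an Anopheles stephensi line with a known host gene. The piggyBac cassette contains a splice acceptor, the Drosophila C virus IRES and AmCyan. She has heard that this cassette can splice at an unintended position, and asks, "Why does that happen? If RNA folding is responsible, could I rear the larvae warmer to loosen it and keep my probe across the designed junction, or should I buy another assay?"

The cause is unknown. IRES folding is one possibility, which gives no grounds for expecting warmth to restore the designed splice. The choice can instead be derived from what each molecule contains.

Let D be the number of messages spliced at the designed acceptor, about 200 nucleotides before the start codon. Let C be the number spliced at the cryptic acceptor, 15 nucleotides before it. The second kind has lost the intervening sequence, including the IRES.

A droplet scores positive when its template carries both primer sites and the probe site. An assay across the designed junction therefore measures D. An assay within the AmCyan coding sequence measures D + C. The first captures only the fraction D/(D + C), which you should expect to be small here, even in fluorescent larvae. The second counts both forms whatever determines their proportions.

She should buy the AmCyan assay and use DNase-treated RNA, with a control lacking reverse transcriptase. To identify her line's junctions, she should amplify from the upstream host exon into AmCyan and sequence every product.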